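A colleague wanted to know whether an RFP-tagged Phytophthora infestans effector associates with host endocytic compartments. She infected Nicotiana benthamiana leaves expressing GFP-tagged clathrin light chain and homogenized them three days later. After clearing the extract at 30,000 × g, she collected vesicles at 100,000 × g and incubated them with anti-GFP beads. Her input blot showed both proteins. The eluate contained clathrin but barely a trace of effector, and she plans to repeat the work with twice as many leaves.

Keep the 30,000 × g pellet and make it the main input for the beads. It probably held most of the recoverable signal. Plant vesicles lose clathrin gradually and still carry it at the early endosome, so the bait likely captures compartments that sediment well before small coated vesicles do. Her good input blot is no reassurance, because effector in the fast pellet may belong to other vesicles, including the pathogen's own.

The repeat should run as follows.

1. Express GFP-tagged clathrin light chain and GFP-tagged Ara6 in separate leaves. Loaded vesicles are rare, so inoculate densely and harvest after three to four days.
2. Homogenize without detergent and remove debris. Pellet at 30,000 × g, then spin the supernatant at 100,000 × g.
3. Resuspend each pellet without detergent and capture separately on anti-GFP beads. If material is short, favour the slower pellet.
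4. Compare eluates from equal amounts of tissue, as total effector and as effector divided by captured bait. Endosomal markers cannot decide between the fractions, since both pull-downs recover them.

She also needs four controls. A similarly tagged secreted protein that stays outside host cells should be absent after capture. Endoplasmic reticulum, Golgi and chloroplast markers should be removed by capture too. Effector expressed in the host cytoplasm without its signal peptide should co-precipitate with a known partner but with neither bait, which argues against direct binding. Finally, fluorescent puncta should stain with FM4-64 and disperse in Triton X-100 without loss of bait protein.

The evidence favouring the slower pellet is qualitative and covers few effectors, so step 4 is her check for this one. A positive result will show association. Placing the effector inside vesicles takes further evidence, such as protease protection.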